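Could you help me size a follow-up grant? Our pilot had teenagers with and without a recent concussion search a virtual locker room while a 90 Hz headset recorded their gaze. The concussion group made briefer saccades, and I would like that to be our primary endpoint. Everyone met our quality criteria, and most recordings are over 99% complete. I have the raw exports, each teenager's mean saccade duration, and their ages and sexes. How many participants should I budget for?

First find out how much of that difference survives adjustment for lost samples, because your sample size depends on its square.

At 90 Hz, a saccade is only about five samples long. A brief gap can clip, split or erase it, and long saccades are hit most often. Even a 99% complete recording can be affected if its gaps cluster around saccades.

Here is the plan, to be run separately for any other task you recorded.

1. For each teenager, calculate `percent_invalid = 100 * invalid samples / all samples` over the analyzed search period.
2. Compare the groups' percentages with a rank-sum test, and plot duration against loss. Check that the groups overlap, since regression cannot separate concussion from tracking if they do not.
3. With one row per teenager, fit `duration ~ group + age + sex`.
4. Fit `duration ~ group + age + sex + percent_invalid`, keeping loss continuous. This is the crucial fit, even if concussion causes the loss. Squinting that disrupts tracking and shortens recorded saccades is still producing measurement error.
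5. If a few recordings drive the slope, refit without them or use `log(1 + percent_invalid)`.
6. Put both group estimates and the loss slope in the proposal, with confidence intervals. Say whether the estimate shrank or merely became less precise.

For 80% power at a two-sided 5% level, budget roughly `n = 16 * (SD / difference)^2` per group, using the adjusted difference and residual SD. If the difference halves, you need about four times as many people. Allow extra for correlation between group and loss, and try smaller differences within the interval.

If the effect does not survive, say that the pilot cannot separate it from tracking quality, and improve tracking before committing to this endpoint. It may still be real, because loss can follow symptom severity and adjustment can then remove true signal.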